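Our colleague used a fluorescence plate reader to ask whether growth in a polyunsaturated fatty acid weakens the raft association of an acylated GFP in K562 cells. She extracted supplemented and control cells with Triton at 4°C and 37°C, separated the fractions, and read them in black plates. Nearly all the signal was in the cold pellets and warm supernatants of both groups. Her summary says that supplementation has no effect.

The conclusion is premature, however precise the reader. The limitation arises during extraction: chilling preserves even marginal association, and 37°C disrupts even robust association. Her measurements sit at a ceiling and a floor, where a substantial effect could go unseen. She needs a condition between them.

Most of her care should go into choosing it. She should take unsupplemented cells through a short temperature series centred on 20°C and select the point at which soluble fluorescence first rises. The case for 20°C itself is limited, so her own series decides. That setting and the incubation time must then stay fixed, using a thermostatted block, because small fluctuations matter near the transition.

For the comparison, she needs three or more separately grown, mid-log cultures per group, each tested at the selected setting and both original ones. Washed cells go into 150 µL of temperature-matched 1% Triton X-100/PBS at 10⁷/mL for 10 minutes. A 5-minute spin at 1,000 × g yields the insoluble material, which she resuspends in 150 µL of that buffer. Spinning the supernatant at 17,000 × g for 10 minutes, without changing its temperature, yields the soluble material.

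She should let all fractions reach the same temperature, read equal, well-mixed volumes within the instrument's linear range, and subtract matching fractions from nonfluorescent cells. The result to report is the pellet/soluble ratio at the intermediate setting, compared by Welch's t-test.

Control reporter must still sediment when cold and dissolve when warm, since persistent insolubility suggests aggregates or cytoskeletal binding. A cytosolic GFP line should remain soluble everywhere, confirming lysis and clean separation. Microscopy should confirm that the reporter is on membranes.

Extra release confined to the intermediate setting would mean that association persists but is weaker. It would not reveal whether lipids, acylation or anchoring partners changed, and it remains a proxy for raft behaviour.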